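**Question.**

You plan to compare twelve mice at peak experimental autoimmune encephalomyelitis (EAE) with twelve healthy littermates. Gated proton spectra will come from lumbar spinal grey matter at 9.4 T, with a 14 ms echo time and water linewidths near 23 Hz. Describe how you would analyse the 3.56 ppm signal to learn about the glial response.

**Model answer.** The inference depends on one broad peak having one source. Things that a method cannot tell apart are undercounted, just as two phages of similar density and shape can pass as one pure stock. Here glycine lies only about 15 Hz from myo-inositol, within the linewidth, so the conventional assignment would overstate myo-inositol.

In this tissue glycine appears to be the main contributor, making an EAE increase more plausibly glycine and no proof of gliosis. I would fit both from the beginning, including myo-inositol's 4.06 ppm resonance, and confirm that creatine is stable against water before using ratios. I would report how many mice per group have Cramér-Rao bounds within 15%, call myo-inositol undetermined if most fail, and assess glia histologically.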